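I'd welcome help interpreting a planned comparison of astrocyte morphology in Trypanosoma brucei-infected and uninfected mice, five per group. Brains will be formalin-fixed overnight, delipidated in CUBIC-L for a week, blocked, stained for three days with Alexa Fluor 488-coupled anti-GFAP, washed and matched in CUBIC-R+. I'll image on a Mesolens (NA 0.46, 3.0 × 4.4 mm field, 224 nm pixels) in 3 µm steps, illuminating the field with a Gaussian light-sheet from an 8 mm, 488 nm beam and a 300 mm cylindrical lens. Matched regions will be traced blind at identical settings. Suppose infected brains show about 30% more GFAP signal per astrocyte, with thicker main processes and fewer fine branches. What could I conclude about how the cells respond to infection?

More GFAP and thicker main processes fit reactive astrogliosis, but counting fine branches depends on contrast, so the sheet thickness matters. An 8 mm beam and a 300 mm lens give a waist radius of roughly 12 µm. That means a sheet about 14 µm thick at half maximum, widening to roughly 20–30 µm at the field edges. Your detection depth of focus is only several micrometres, while fine GFAP branches are around a micrometre wide or less. Each plane will therefore include considerable blurred antibody signal and autofluorescence, which small pixels and 3 µm steps do not remove.

Would identical settings cancel this? Shared autofluorescence largely would, but the antibody haze grows with GFAP. Brighter, thicker processes in infected brains will hide more of their faint neighbours, producing apparent branch loss even if branching is unchanged. Blind tracing cannot correct that. Blur can also inflate widths and per-cell intensity, although a real GFAP increase is needed to drive the difference in the first place.

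To settle the branching, image matched subregions by confocal microscopy, preferably at higher NA, or use a thinner sheet, and analyse with the mouse as the replicate.

From the planned images, you could conclude that infection increases GFAP staining, consistent with reactive, probably hypertrophic astrocytes, treating the 30% as approximate. You could not conclude that the cells lose or retract fine branches.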